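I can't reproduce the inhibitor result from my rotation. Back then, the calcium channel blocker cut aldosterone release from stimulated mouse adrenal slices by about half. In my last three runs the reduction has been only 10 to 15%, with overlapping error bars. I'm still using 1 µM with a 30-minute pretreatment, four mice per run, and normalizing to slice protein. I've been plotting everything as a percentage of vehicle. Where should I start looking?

Start with the raw aldosterone values, because percentage of vehicle hides how well the slices were stimulated. Plot basal, stimulated and stimulated plus blocker for each mouse, old runs beside new, both before and after protein normalization. My best bet is that the stimulated response has shrunk, leaving less calcium-dependent secretion to block.

If fold stimulation has fallen, see which end moved. A lower peak points to the stimulus or tissue health, so use fresh angiotensin II or recalculate the potassium, and check slice thickness, oxygenation and time since dissection. A higher baseline suggests damaged slices or insufficient recovery, so allow about an hour with several buffer changes. Check that sex, age and diet match your rotation mice, too. Isolated male adrenal tissue may barely respond to a small potassium rise, leaving little to inhibit. That's clearer for Cyp11b2 expression than for secretion, so if you've switched to males, run females alongside and analyze them separately.

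If stimulation is intact, suspect the drug. Make a stock from new powder, freeze single-use aliquots and keep the blocker present throughout stimulation. Dihydropyridines need protection from light, and hydrophobic blockers can be lost to plastic or bound by albumin, so look for any change in BSA or labware. Then compare the stimulus with your old notebook, since high angiotensin II concentrations can drive secretion that depends less on voltage-gated channels.

For the next run, distribute each mouse's slices across basal, stimulated vehicle, old stock at 1 µM and fresh stock at 1 µM, with DMSO matched at 0.1% or less. If tissue allows, add 8 to 10 mM potassium with and without fresh blocker as a check on channel-dependent secretion. Collect a baseline from every slice before treatment, because total protein poorly reflects how much glomerulosa it contains. Dilute samples into the middle of the assay curve, where differences won't be compressed.

If fresh drug still fails on responsive slices, run 0.1 to 10 µM alongside a second blocker of the same channel, counting mice as your replicates. Should both be weak, the rotation result may have overestimated the effect.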